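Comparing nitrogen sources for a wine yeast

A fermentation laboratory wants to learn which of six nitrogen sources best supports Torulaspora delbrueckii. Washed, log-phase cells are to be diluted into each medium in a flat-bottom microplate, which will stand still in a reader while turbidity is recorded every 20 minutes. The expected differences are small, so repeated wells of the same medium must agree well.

Most people first try a very dilute inoculum, trusting a thousand founders to keep variation near 3%. Settled yeast, however, multiply into separate patches, and a beam that samples part of the floor reports their placement as well as their growth. Agreement requires a continuous lawn. Begin near a spectrophotometer OD600 of 0.01 in 200 µL. This value is not established for every species, so test several densities in quadruplicate, examine the wells after a day, and use the lowest giving both even coverage and matching curves.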